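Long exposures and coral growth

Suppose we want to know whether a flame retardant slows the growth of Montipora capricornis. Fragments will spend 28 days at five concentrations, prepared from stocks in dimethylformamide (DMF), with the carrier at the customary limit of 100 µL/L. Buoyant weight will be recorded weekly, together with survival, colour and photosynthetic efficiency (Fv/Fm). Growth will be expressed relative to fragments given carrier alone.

The customary practice is to accept a carrier if its controls stay alive, pigmented and photosynthetically normal, but a coral can pass those tests while reacting to it. In one *Montipora digitata* clone, and possibly others, DMF causes ejection of mesenterial filaments, probably starting below 100 µL/L. Survival, tissue cover, colour and Fv/Fm show no detectable change over 96 h even at 15 times that dose. A different species exposed for longer needs its own check.

Prefer dosing directly in seawater, and measure both fresh and aged solutions. Making stocks by stirring in excess solid is unproven above log Kow 3.6, however, which many flame retardants exceed.

If DMF is necessary, house six fragments individually at the lowest practical dose and six in seawater, renewing every 48 h. Score ejection blind, as present or absent, under a stereomicroscope. A gap of one or two fragments calls for more replicates. A clear excess calls for dropping DMF or retesting at about 6 µL/L or less.

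For this growth experiment, score that pilot at 96 h and through all 28 days. Then use a dose that passes, equal across treatments, and keep scoring both carrier and seawater controls.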